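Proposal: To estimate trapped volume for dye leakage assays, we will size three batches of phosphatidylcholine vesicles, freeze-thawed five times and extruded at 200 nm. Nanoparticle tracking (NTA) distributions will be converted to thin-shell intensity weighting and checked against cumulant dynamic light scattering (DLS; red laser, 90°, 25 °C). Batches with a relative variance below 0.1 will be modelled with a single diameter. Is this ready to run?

Review: Your acceptance rule uses a spread calculated after the data have been multiplied by a very uneven function. When such a function favours the middle of a range, the extremes hardly register, and the spread partly describes the function itself.

With your optics, the multiplier is greatest around 225 nm and drops to zero around 350 nm, so it probably mutes both your small and your large vesicles. The size of the discrepancy is known only from experience: expect a converted relative variance about 40% below the DLS polydispersity index (PDI). A batch could scrape under 0.1 while its PDI is near 0.2. Since volume goes as diameter cubed, your single-diameter model would then misstate how much dye it holds.

Please remove the conversion before starting. It does little to reconcile the means, and the native, number-weighted distribution makes the better cross-check. Estimate that by iterative maximum likelihood, beginning with a uniform distribution and stopping when chi-squared between the observed and predicted mean squared displacement histograms changes by less than 1%. Compare its mean with the cumulant diameter, and its variance divided by its squared mean with PDI. The widths usually agree within 0.05, in either direction. Report both for all three batches, with weightings labelled, and adopt a single diameter only where they jointly support it.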